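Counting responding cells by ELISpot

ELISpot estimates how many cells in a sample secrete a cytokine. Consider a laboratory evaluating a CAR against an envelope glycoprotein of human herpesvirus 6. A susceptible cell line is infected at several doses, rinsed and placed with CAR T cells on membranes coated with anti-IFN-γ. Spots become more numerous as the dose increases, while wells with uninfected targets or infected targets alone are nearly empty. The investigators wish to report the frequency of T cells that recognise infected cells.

Converting these spots directly into a frequency may overcount the cells that recognised a target. A T cell triggered by free virions also leaves a spot, and more heavily infected cultures release more virions, even after rinsing. How much this matters must be established for each receptor and virus.

The decisive addition is a set of target-free wells. Begin with 50,000 T cells and purified virions at zero and 0.5–8 infectious units per cell, sampling supernatant at 24 hours. Repeat on ELISpot membranes, using fewer cells if spots merge. Examine the specific CAR beside an irrelevant CAR and non-transduced cells, with anti-CD3/CD28 as a positive control. When virus stimulates only the specific CAR, particles are being recognised.

Determine next, by qPCR, how much virus the cultures release at each dose. The comparison can be extended to virion-only wells holding equal genome numbers. Similar responses mean that particles could suffice. The difference in spots is not a count of target-specific cells, because the stimuli may not combine additively.

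Evidence about the targets must come from other assays. Select the coculture day by surface staining without permeabilisation, since a CAR cannot reach internal protein. Then measure specific lysis. Where a luciferase reporter virus is available, use:

Release ratio = supernatant luciferase after six hours of coculture ÷ supernatant luciferase from infected wells without T cells.

A ratio exceeding that for non-transduced cells signifies recent lysis. Uninfected targets expressing the glycoprotein provide a separate test of triggering by cell-bound antigen.

Two further checks guide interpretation. Transferring cell-free coculture medium to other infected cells, with and without cytokine-neutralising antibodies, reveals whether virus can decline without killing. Testing a second CAR against an unrelated antigen expressed on the targets, across infection doses, reveals whether infection suppresses T cells.

If particles are stimulatory or untested, attribute the spots to antigen on cells, on virions or on both. Reserve the claim of infected-cell recognition for results backed by evidence such as surface staining and specific lysis.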